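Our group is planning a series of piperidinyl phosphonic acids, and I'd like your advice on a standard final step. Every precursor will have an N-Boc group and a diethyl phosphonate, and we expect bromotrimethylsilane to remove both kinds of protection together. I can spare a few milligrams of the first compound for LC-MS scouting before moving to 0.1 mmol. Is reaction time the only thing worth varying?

No. Expect bromotrimethylsilane (TMSBr) on its own to give some N-alkylated product, which extra time won't undo. Adding 3-mercaptopropyl silica and triethylamine beforehand avoids this, so spend your spare material on one vial with them and one without.

For the first, dry substrate and silica (3.5 equivalents) under high vacuum for a minimum of 30 minutes. Stir with dry acetonitrile and triethylamine (6.0 equivalents) for 5 minutes, cool in ice, and add TMSBr (5.0 equivalents) dropwise as an acetonitrile solution. Run the second identically, minus the additives. After 12–48 hours at room temperature, quench and search both traces for the target mass plus 28.

If the plain vial has no such peak, you can omit the additives. If both vials have it, desalt the treated sample and record a proton NMR spectrum, because residual monoester has that mass too. Answer O-ethyl with more time or TMSBr, and N-ethyl by trying a larger charge of silica. If the peak appears only in the plain vial, adopt both additives for your preparative runs.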